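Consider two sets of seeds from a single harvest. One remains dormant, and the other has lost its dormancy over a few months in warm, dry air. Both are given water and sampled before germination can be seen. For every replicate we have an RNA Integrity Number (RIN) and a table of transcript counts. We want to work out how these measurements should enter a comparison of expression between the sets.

RIN mainly reflects the condition of ribosomal RNA. In a newly imbibed seed, much of that RNA was made during seed development and has passed through storage. Warm storage probably damages it, and seeds heading toward germination also degrade stored transcripts. Neither cause is proven here, but neither requires a loss of viability, and early imbibition need not restore the score.

Let A equal 1 for afterripened seeds and 0 for dormant seeds. Then RIN ≈ R − dA, where R is the dormant score and d is the treatment gap. Start with d ≈ 2. This value has only narrow support, from red rice, so estimate yours as the difference between group means in a side-by-side pilot.

Two consequences follow. First, R between 8 and 9 puts treated seeds between 6 and 7, so a cutoff of 7 selects by treatment. Arrange to accept values near 6, with one tolerant library method for all samples.

Second, substitute into the model expression = a + bA + c × RIN. The group difference becomes b − cd, so the contrast alone cannot separate treatment from integrity, and adjustment can remove real signal. Instead, add an incubation too cold for germination. If two afterripened groups share low RINs but only one diverges strongly, degradation alone is a poor explanation.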